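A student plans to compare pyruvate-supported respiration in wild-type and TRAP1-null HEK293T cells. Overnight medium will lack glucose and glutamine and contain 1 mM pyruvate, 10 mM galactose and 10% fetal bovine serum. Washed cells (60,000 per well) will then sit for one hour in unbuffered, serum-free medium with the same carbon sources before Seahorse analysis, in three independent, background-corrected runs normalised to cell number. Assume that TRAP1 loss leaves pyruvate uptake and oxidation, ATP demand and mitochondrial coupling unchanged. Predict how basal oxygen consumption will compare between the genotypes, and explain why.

Basal oxygen consumption mostly reflects how much ATP the mitochondria must supply, plus proton leak. With demand and coupling fixed, a difference would need one genotype to obtain more ATP elsewhere or burn a substantially different fuel.

Galactose deserves a look, because it is not inert. It enters glycolysis through the Leloir pathway, and the genotypes might use it differently. That entry is slow, however, which is why galactose forces these cells to rely on respiration. If it supplied roughly a tenth of their ATP, even a 30% difference in its use would shift respiration by only about 3%. Nothing given suggests a larger effect or selective toxicity.

The serum also brings some glucose, glutamine and fatty acids, so the overnight medium is not strictly free of them. Its glucose contribution is roughly 0.5 mM, which the cells will deplete, and washing followed by a serum-free hour removes most of the remainder. Residual internal fuels would change the oxygen cost of ATP only modestly. The washes and unbuffered medium are shared by both genotypes, and 1 mM pyruvate is ample for the assay.

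I would therefore expect about the same basal oxygen consumption per cell in wild-type and TRAP1-null cells. Both must meet the same ATP demand almost entirely by oxidative phosphorylation, using pyruvate equally well and with equal efficiency. Any higher respiration that the knockout shows in glucose, through a shifted balance between glycolysis and oxidation, should largely disappear here.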